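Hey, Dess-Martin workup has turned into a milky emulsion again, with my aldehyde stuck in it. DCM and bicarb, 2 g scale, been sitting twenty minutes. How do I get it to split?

Filter the whole lot through a Celite pad and rinse well with DCM. Fine iodine-containing solids are usually what holds the emulsion together, so it should then split.

If you haven't added thiosulfate, stir the filtrate with about 50 mL each of 10% sodium thiosulfate and saturated bicarbonate for 15 to 30 minutes, until clear. If it's still stubborn, add enough ether to put the organic layer firmly on top, about three times the DCM volume, then brine. Brine alone can bring the aqueous density closer to DCM's and slow things down. Back-extract twice, and don't leave the aldehyde over base overnight.

Next time, dilute with ether and stir with thiosulfate and bicarbonate until the solids dissolve before reaching for the funnel.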